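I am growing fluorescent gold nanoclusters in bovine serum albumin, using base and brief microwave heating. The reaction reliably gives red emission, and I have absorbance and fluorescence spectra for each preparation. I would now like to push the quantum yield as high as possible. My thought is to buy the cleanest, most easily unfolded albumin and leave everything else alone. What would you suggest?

Start with protein purity, which has the greatest effect, and insist on 98% or better. Easy unfolding buys you little, since hot alkali opens up the protein anyway. It also steers you toward defatted albumin, whose clusters are slightly dimmer. If you want to use the powder straight from the bottle, pick a pure grade with its fatty acids left in.

To go further, take the pure defatted grade and supply six moles of palmitic acid per mole of protein. That is 2.3 mg per 100 mg of albumin, added from ethanol. Expect the yield to climb by about a quarter, even if you add it just after the reaction. The clusters may benefit from stiffer or less polar surroundings, although that is unproven.

Support for this dose is narrow, so verify it with your own material. Divide one fresh preparation among 0, 1, 2 and 6 equivalents, with equal ethanol throughout. Measure dilute portions on the same day, exciting at 280 nm, and compare the red band's area divided by absorbance at 280 nm.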